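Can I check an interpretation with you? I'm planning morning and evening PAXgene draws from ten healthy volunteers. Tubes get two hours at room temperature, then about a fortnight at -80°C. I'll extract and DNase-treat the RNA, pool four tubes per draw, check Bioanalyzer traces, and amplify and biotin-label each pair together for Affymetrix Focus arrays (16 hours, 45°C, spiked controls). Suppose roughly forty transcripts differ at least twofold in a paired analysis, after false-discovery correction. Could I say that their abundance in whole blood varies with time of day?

The step I'd pause over is freezing the blood, since thawing ordinary blood bursts cells and releases RNases. In a PAXgene tube, though, the reagent lyses the cells and stabilises the RNA beforehand, and your two hours at room temperature allow for that. A fortnight at -80°C is routine storage for these tubes.

Could some selective loss still produce your forty transcripts? It would have to affect morning and evening samples differently, by about twofold, and in the same direction across volunteers. Both draws get the same freeze and thaw, and half a day's difference in frozen storage is negligible. Appreciable degradation would also show on your Bioanalyzer traces. Amplifying and labelling each pair together keeps those batch effects out of the comparison, and you've corrected for multiple testing.

So yes, you could say that the abundance of those transcripts in whole blood varies with time of day, differing at least twofold between your morning and evening sampling times in healthy volunteers.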